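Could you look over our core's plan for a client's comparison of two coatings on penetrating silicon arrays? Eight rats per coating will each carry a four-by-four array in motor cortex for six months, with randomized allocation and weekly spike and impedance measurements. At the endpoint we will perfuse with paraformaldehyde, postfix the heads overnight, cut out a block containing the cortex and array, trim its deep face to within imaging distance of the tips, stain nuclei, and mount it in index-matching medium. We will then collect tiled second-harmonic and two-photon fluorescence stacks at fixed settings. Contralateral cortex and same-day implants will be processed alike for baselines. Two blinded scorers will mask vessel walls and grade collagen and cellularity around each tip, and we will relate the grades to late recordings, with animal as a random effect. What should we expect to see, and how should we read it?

Expect extra nuclei around many chronic tips, with patchier collagen, since fibrous tissue tends to be heaviest near the meninges and array base. Contralateral cortex should show little second-harmonic signal outside vessels, which your masking handles. Silicon and coatings can generate signal themselves, but same-day implants should reveal that, and leaving the array in place avoids tearing away the tissue you want to grade.

The risk I take most seriously is unequal imaging depth. Assuming a 400 µm pitch, the tips span 1.2 mm, so a cut just five degrees off their plane leaves about 100 µm more tissue over one edge than the other. Blocks could easily differ by as much again. In fixed brain, that thickness can reduce two-photon signal severalfold, probably more than the coatings will differ. Index matching will help by an amount I can't predict, but both medium and stain must diffuse inward, which also favors shallow tips. At fixed settings, a deeply buried scar could therefore look mild.

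That error need not average out. Six months of fibrous growth beneath the base can lift an array by hundreds of micrometers, putting its tips farther from your cut while moving them out of the layer they were recording. Failing electrodes could then receive the cleanest grades, and neither blinding nor an animal random effect would correct it.

I would proceed, but measure each tip's distance from the cut face in the stacks and include it in the model. Also require clearly resolved nuclei between shanks at that same depth before grading a tip, treating failures as missing and reporting their number by coating. A coating difference that persists at comparable depths is credible evidence of a different tissue response. Its relationship to spike yield may still be modest, because a nuclear stain does not reliably distinguish surviving neurons from glia.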